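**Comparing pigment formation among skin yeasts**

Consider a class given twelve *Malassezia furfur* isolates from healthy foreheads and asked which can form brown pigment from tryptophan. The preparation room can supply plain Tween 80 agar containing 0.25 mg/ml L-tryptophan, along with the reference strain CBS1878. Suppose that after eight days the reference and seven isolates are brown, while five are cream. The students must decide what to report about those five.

The five should be reported as unclassified, because browning depends on the pairing of strain and medium. CBS1878 browns on Tween 80, peptone-free modified Dixon and minimal agars alike. CBS14141 browns dose-dependently on the last two but appears weak on the first at tryptophan concentrations up to 0.5 mg/ml. A successful reference therefore does not exclude false low producers.

Isolates are properly compared on peptone-free modified Dixon or minimal agar. One litre of the minimal agar contains 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar, with no ammonium. Each isolate is grown at 30 °C with 0.1, 0.25 and 0.5 mg/ml L-tryptophan. Colony and agar colour are scored on days 4 and 8 against the same isolate grown without tryptophan.

Tween 80 agar may fall short because it has no added sulfur, or the pale strain may simply grow poorly on it. Changing the medium works in either case, so the class should replate all twelve on the minimal agar.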